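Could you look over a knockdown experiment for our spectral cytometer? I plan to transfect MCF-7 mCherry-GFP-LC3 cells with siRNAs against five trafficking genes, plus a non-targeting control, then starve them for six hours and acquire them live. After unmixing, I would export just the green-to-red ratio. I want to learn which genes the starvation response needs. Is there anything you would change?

Export both intensities too. Your control cells may lose almost as much red as green, the red presumably through reporter degradation. Their ratio would then barely move, leaving little for a knockdown to reverse. Good unmixing cannot stop a shared change from cancelling.

Groups get different results here, so start with non-targeting cells on your own instrument. Read them fed and starved at six hours, with and without 0.1 μM bafilomycin A1. If mCherry is steady, use your ratio and monitor both colours for each siRNA.

If mCherry falls enough to flatten the ratio and bafilomycin blocks the fall, repeat every transfection in cells expressing mCherry-GFP without LC3. That is a fair way to handle nonspecific effects. For each siRNA, line and colour, divide the starved mean by the fed mean. Your score is one minus the LC3 fraction divided by the no-LC3 fraction, or 1 − (LC3/no-LC3).

Then follow up the genes whose knockdown reproducibly shrinks those losses relative to the non-targeting control.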